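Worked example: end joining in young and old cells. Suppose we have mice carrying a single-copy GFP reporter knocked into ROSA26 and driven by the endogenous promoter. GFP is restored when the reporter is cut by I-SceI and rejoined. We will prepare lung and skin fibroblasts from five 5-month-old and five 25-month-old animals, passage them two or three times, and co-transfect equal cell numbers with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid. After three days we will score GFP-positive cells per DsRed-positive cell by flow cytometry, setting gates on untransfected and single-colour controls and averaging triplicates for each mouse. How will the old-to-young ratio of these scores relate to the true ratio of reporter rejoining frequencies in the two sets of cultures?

Let's start with what the score assumes. This kind of assay was developed in established cell lines, where the reporter stays expressed, DsRed tracks plasmid delivery, and positive cells stand clear of background. We need to ask whether early-passage fibroblasts from old mice share those properties.

Suppose ROSA26 became silenced with age. Repaired reporters would stay dark, and we would mistake that for poorer repair. To fake a twofold decline, though, about half the old cells would have to lose detectable expression. We have a single copy driven by an endogenous, broadly active promoter, rather than a silencing-prone viral promoter or tandem array. A modest drop in expression would mostly dim positive cells without removing them from the count, so this is unlikely to matter much.

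Next, old cultures may contain more large, autofluorescent, slowly dividing cells, which could affect uptake and detection. Both plasmids enter together, so DsRed corrects for most of the uptake difference, and untransfected controls from each culture set the background. The small DsRed dose means we undercount transfected cells, but a shared undercount cancels between ages. Unequal growth or plasmid dilution could leave some bias, although over three days at passage two or three we would expect it to be modest.

So we expect the old-to-young score ratio to approximate the true ratio of GFP-restoring rejoining frequencies, separately for lung and skin. If old cultures rejoin half as often, we should read about 0.5, even though the individual scores are not absolute frequencies.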